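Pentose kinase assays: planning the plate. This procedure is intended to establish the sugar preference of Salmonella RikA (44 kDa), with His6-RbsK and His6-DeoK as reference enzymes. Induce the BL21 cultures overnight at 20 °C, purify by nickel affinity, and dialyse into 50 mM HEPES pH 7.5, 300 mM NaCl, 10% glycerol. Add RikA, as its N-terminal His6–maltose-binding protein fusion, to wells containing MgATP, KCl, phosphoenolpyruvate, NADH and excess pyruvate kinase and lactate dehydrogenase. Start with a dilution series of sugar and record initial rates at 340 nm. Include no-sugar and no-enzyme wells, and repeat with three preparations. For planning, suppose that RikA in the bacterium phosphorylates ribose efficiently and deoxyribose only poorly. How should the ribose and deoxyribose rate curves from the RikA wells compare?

The signal begins when RikA transfers phosphate from ATP to sugar. The sugar phosphate accumulates, while pyruvate kinase recycles the ADP and lactate dehydrogenase oxidises one NADH per turnover. Neither sugar phosphate has an appreciable onward route in a purified system, and magnesium and potassium are supplied. With excess coupling enzymes, both sugars are therefore reported equally.

The enzyme reaches the well still carrying a partner about its own size, which could hinder folding or substrate access. However, maltose-binding protein folds as a separate domain, usually improves solubility and does not appreciably bind these pentoses. Any inactive fraction would lower both curves together. To change their order or erase the difference, the tag would have to reshape discrimination at the sugar's 2-hydroxyl or virtually abolish activity, and nothing given suggests either.

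ADP could also come from host enzymes carried through purification. ATPase activity, like direct NADH oxidation, appears in the no-sugar wells and can be subtracted. Host ribokinase would escape that correction, but it is untagged and should mostly be left in the column flow-through and washes. Traces are unlikely to rival an efficient, overexpressed enzyme.

The RikA wells should therefore reproduce the assumed preference. After blank subtraction, the ribose curve should rise steeply at low sugar concentrations and approach saturation, while the deoxyribose curve should rise much more shallowly and lie well below it. The gap may narrow at high concentrations if deoxyribose mainly suffers from a higher Km, so the clearest comparison is kcat/Km, which should be substantially greater for ribose.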